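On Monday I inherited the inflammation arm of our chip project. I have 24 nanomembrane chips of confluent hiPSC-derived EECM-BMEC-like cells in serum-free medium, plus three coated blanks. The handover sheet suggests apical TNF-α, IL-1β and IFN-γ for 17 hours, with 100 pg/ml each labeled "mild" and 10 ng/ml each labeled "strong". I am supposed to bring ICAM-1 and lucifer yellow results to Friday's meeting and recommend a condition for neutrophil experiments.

If I simply ran the sheet, I would probably present missing cells as mild inflammation. These monolayers can shed cells at 50 to 100 pg/ml of each cytokine, so both proposed conditions risk measuring holes. Activation needs only around 10 pg/ml, and most barriers give way around 25.

The change that matters most is the dose range. I will put four chips each at 0, 1, 10, 25, 50 and 100 pg/ml, all dosed apically for 17 hours in our usual medium. The thresholds I am expecting rest on just one line and platform, so ours could differ.

Next morning, I will go over every membrane from edge to edge in phase contrast while the cells are alive, noting whether any gaps exceed one cell. If I waited until after fixation, I might blame my washes.

An unbroken layer can still leak, so one hour of lucifer yellow comes next. I need Ps = Ct·V/(Ci·t·A), which is collected concentration times collected volume, divided by the product of input concentration, time and membrane area. The blanks give me Pm, and 1/Pe = 1/Ps − 1/Pm isolates the cell layer.

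Working in 10⁻³ cm/min, I will call Pe up to 0.6 tight, 0.6 to 1.5 leaky and anything higher disrupted, after confirming that my controls sit near 0.4. Chips too ruined to assay stay in the table, or the high doses will look gentler than they are.

Then I will stain ICAM-1, normalize it to that day's untreated chips and put nuclear counts beside it. I want more signal with no fewer cells, and a rise of about half would be plausible.

If 10 pg/ml passes, I will recommend it for neutrophils, since large gaps could erase their chemokine gradient. I will reserve 25 pg/ml for breakdown experiments and keep dosing apically, because switching sides can change transmigration.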